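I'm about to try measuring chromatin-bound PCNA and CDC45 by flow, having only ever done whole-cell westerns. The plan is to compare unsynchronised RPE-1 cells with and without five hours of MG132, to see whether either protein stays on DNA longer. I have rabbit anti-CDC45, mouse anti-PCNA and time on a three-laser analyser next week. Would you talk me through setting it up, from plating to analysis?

Extract before fixing, so only bound protein remains. Plate 150,000 cells per six-well well two days ahead, then give 10 µM MG132 or DMSO, adding 10 µM EdU for the final 30 minutes.

MG132 might slow every phase together, which DNA profiles can miss. In parallel wells, pulse EdU before treatment instead, wash, and harvest at 0, 2.5 and 5 hours to follow labelled cells' DNA content.

Trypsinise, extract for five minutes on ice in CSK buffer with 0.5% Triton and protease inhibitors, and fix in 4% formaldehyde for 15 minutes. PCNA's PC10 clone benefits from cold methanol afterwards. Wash with 1% BSA to limit losses, click with 647 azide, then stain with primaries (try 1:200), anti-rabbit 488, anti-mouse PE and DAPI. Pilot with unextracted, secondary-only and single-colour controls, since CDC45 can be dim.

Collect 20,000 singlets and compare median intensities at matched DNA content across three experiments. If treated cells lag behind controls, extra signal could reflect stalled forks as well as failed unloading.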